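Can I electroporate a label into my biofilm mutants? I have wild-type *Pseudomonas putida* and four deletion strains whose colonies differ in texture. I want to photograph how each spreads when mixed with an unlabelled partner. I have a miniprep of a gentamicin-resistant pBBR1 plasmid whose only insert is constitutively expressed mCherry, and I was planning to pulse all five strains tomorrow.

Yes, go ahead and electroporate. Delivery becomes a concern when a pBBR1 plasmid carries the diguanylate cyclase gene rup4959. Electroporation has reportedly rearranged those constructs, which could leave cells resistant to the antibiotic but misleadingly smooth, so they should be moved by triparental mating.

Your only insert is mCherry, and the texture differences exist without any plasmid. There is no introduced cyclase activity to lose. Pulse the cells, let them recover, select on gentamicin, and restreak a few fluorescent colonies of each strain for your photographs.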